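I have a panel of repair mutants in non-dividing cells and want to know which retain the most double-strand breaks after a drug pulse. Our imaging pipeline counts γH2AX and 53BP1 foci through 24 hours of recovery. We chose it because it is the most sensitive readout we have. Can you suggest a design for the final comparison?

A focus appears when a cell modifies the chromatin around a break and recruits proteins there. It disappears when that response ends, whether or not the DNA was rejoined. One mutant may lose both linked markers over persistent breaks while another keeps them, so even a very sensitive count can order them backward.

Base the comparison on neutral comets across the whole panel, with wild-type and empty-vector controls. The mutants that look recovered are the ones you can least afford to skip.

Find a dose giving distinct, unsaturated tails, and use it for imaging too. Take untreated, washout and 24-hour samples with matched vehicle, scoring apoptotic-looking comets apart. In each of at least three experiments, subtract the vehicle mean tail moment from the treated mean. Rank on the 24-hour difference, divide by the washout difference for the fraction left, and allow ties. Check conflicts with prematurely condensed chromosome spreads.

Evidence for reversed rankings is narrow, so let your paired assays show where foci are trustworthy. Below comet sensitivity foci remain useful, and absent tails cannot prove complete repair.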